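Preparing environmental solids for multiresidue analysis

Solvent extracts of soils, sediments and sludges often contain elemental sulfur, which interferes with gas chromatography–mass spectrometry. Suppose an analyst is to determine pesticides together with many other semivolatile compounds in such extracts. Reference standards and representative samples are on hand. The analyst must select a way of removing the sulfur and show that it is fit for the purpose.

The two usual reagents are copper and tetrabutylammonium (TBA) sulfite, and coarse copper is the one to try first. Analysts may pass it over because EPA Method 3660B warns that the powdered metal can affect certain pesticides. However, four of the flagged compounds, heptachlor, malathion, ethion and diazinon, are recovered at roughly 80–90% from clean solvent after refrigerated overnight contact with properly prepared granules.

Passing over copper has a cost that typical recovery does not reveal. In solvent, both reagents return about 85–90% of the typical semivolatile. The difference appears in the least well recovered tenth of compounds, which lies below about 80% for copper but below about 50% for TBA sulfite. With either, an occasional compound loses more than half.

The procedure should be followed in full, as it is not known which features protect the pesticides. Copper of 10–40 mesh and at least 99.9% purity is activated with concentrated hydrochloric acid, then rinsed three times each with ultrapure water, methanol and dichloromethane. Portions of about half a teaspoon are added to the sample until fresh metal ceases to discolor. The sample is refrigerated overnight, and further copper is added if more discoloration develops.

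The figures given describe standards at 1 ng/µL in isooctane. They cannot be assumed for sulfur-rich extracts, trace concentrations or other flagged pesticides, and the completeness of sulfur removal must also be verified. A real sulfur-bearing extract is therefore spiked in triplicate at working levels before cleanup, and an unspiked aliquot is treated identically. For each analyte:

Recovery (%) = 100 × (amount in spiked aliquot − amount in unspiked aliquot) / amount added

Calibration must account for matrix, which can raise the GC response and disguise a loss. A treated blank is needed because certain phthalate and adipate plasticizers give high blanks with both reagents.

Copper is retained when recovery is sufficient and the sulfur peak (m/z 64 and 256) is absent. Failing that, the analyst applies TBA sulfite to a fresh aliquot of the same extract and adopts the better method, judged on its weakest analytes as well as its median.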